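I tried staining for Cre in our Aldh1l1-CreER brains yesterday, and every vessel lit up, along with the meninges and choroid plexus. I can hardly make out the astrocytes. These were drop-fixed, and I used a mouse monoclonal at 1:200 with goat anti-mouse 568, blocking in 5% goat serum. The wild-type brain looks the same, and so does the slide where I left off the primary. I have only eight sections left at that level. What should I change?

Your anti-mouse secondary is almost certainly detecting endogenous mouse IgG. Drop-fixed brains retain blood, and IgG is abundant in vessels, meninges and choroid plexus. Your controls show that the primary isn't responsible, and goat serum won't block this binding.

Red cell autofluorescence may contribute. Check your existing no-primary slide in an unused green channel: discs glowing in both channels are blood cells, whereas signal confined to the 568 channel points to the secondary.

1. Save the eight sections. Optimize on other levels from the same brains, including wild-type and no-primary controls.

2. Switch to a rabbit or guinea pig anti-Cre validated on tissue, with a secondary cross-adsorbed against mouse IgG. This is the most dependable fix.

3. If you must keep the monoclonal, follow the serum block with unconjugated goat anti-mouse Fab fragments at about 40 to 100 µg/mL for two hours at room temperature, or overnight at 4°C for thick sections. Wash well before adding the primary. A secondary specific to its IgG subclass reduces background further, and a mouse-on-mouse kit is another option.

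4. If red cells remain distracting, try a quencher such as TrueVIEW. For future animals, perfuse with PBS before PFA, although some IgG will persist in the meninges and choroid plexus.

Even with a clean background, CreER can be hard to see. It is largely cytoplasmic without tamoxifen and concentrates in nuclei only temporarily after dosing, so a brain collected about 24 hours after a dose makes a useful positive control. Sox9 or S100β will help identify astrocytes, provided the antibody comes from neither mouse nor your Cre antibody's host.

If Cre remains faint, try tyramide amplification with the rabbit primary, or RNAscope for Cre. If your real question is where recombination occurred, a reporter or loss of the target is a better readout. Once the pilot works, stain two of your eight sections and keep six in reserve.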